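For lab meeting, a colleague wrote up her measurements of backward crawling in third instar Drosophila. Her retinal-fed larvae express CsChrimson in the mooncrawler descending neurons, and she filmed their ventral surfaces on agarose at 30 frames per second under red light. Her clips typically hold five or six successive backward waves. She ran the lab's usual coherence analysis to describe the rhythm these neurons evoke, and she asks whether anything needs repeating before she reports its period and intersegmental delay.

The first thing to ask of backward crawling data is whether there are enough cycles in a row. Wild-type larvae left alone seldom manage more than two, and a poke does not last. For such animals, the remedy is a filament of dental floss left tied around the thorax.

Her larvae, though, have a light-gated channel in neurons that command backward locomotion, and the red light already gives her sustained bouts. A tie would add a second stimulus and confuse her question about what those neurons evoke. She can keep her footage and proceed with the standard analysis:

1. Retain bouts with at least three consecutive waves and a straight body. Inspect each one, as backward contractions are often uneven between left and right.
2. In every frame, measure A1 through A7 as the spacing between neighboring denticle bands.
3. For each bout, locate the dominant frequency f in the A7 trace. Its reciprocal is the cycle period.
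4. Compute the multitaper coherence between each segment and A7 at f, and verify that it is significant before trusting the phase.
5. Unwrap the phases along the abdomen, and convert degrees to seconds by dividing by 360f.
6. Fit a line to delay against segment number. The absolute slope is the intersegmental delay, and multiplying it by f expresses it as a fraction of a cycle.
7. Look at the fit, which should be close to linear. A jump of a whole period points to an unwrapping error.
8. Average the bouts within each larva before summarizing across animals.

She should describe the result as optogenetically evoked backward crawling and state the illumination she used, without assuming that spontaneous reversals have the same speed. If her analysis passes these routine checks, nothing needs repeating.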